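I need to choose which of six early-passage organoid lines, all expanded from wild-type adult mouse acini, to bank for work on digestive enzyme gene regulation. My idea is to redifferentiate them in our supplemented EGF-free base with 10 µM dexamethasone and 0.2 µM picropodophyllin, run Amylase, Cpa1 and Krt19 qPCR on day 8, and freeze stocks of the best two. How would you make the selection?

The natural approach is to treat for all eight days and rank the lines, but that suppresses the late enzyme induction you are selecting for, so you could discard a good one. Treat every line for four days, then switch to base without either drug, retaining nicotinamide and the other supplements. Leave Krt19 out of the ranking, since it drops even when enzyme recovery is weak. Bank the two lines with the highest normalized Amylase and Cpa1 mRNA on day 8, four days after the switch.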